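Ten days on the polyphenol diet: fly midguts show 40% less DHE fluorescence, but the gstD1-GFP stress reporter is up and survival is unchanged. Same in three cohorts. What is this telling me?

Most likely the diet is mildly activating CncC, the fly Nrf2. gstD1 is a detoxification gene that responds to foreign compounds as well as oxidants, so it can rise while oxidant levels fall. Unchanged survival fits, since unstressed flies may gain little from extra defenses.

1. Test the link by knocking down CncC in adult enterocytes. Losing both effects supports it, whereas a persisting DHE drop suggests scavenging, probe interference or fewer gut bacteria.
2. Check interference by briefly adding the polyphenol to control guts during staining. Image unstained, GFP-negative guts from treated flies too, for autofluorescence.
3. Look for a benefit by challenging with 10 to 20 mM paraquat after a day off the diet. Check intake with blue dye, since polyphenols can deter feeding.

For now, report reduced DHE oxidation, as fluorescence alone isn't specific for superoxide.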